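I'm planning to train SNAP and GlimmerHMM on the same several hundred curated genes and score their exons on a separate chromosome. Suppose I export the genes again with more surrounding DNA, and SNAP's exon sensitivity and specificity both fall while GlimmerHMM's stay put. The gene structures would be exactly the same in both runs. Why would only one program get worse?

The two programs respond differently to flank length. With 500 to 1,000 Toxoplasma gondii training genes, going from 250 to 1,000 bases per side takes up to roughly ten points off SNAP's exon scores and leaves GlimmerHMM's about where they were. A distorted model of the DNA between genes could be responsible, as could export errors that mislabel or discard genes, but neither idea has been tested.

For that organism and training size, use 250 for SNAP and 1,000 for GlimmerHMM. The pattern is known from a single T. gondii chromosome, so for anything else, compare lengths yourself.

Export identical genes at 250, 500 and 1,000 bases, fixing bad coordinates and rejected genes. Train both programs at each length, using three gene samples. Score within curated genes on your separate chromosome, counting only exons with both ends right. This won't tell you the mechanism, but it will give you a setting. For each program, take the length that wins by more than the spread between samples, or stay with your usual one if nothing does.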